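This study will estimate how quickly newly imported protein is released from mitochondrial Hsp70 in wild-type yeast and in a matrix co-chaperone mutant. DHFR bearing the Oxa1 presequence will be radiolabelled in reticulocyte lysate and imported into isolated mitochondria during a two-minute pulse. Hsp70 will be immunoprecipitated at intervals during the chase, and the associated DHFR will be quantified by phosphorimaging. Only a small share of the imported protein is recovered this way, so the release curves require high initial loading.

**Precursor preparation.** The default input will be untreated, undiluted translation mixture. Ammonium sulfate precipitation and solubilisation in 8 M urea would relieve the need to unfold DHFR, but can diminish import directed by this strong presequence. The probable cause is loss of lysate factors, including TOMM34, which opposes aggregation and acts partly through Tom70. Lower loading would push late immunoprecipitates towards background and weaken the rate estimates.

**Loading.** Each sample will contain about 50 µg of mitochondria with intact Tom70, equilibrated for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. Lysate will be the final addition and will be mixed in immediately. Starting from 1% lysate by volume, both lysate and mitochondria will be titrated to a signal plateau. Import will be halted by tenfold dilution in ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

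**Validation.** Support for this default is limited to pulses of at least five minutes. We will therefore test untreated and denatured aliquots of a single translation at two minutes and 30°C. Samples will receive proteinase K (100 µg/ml, 30 minutes on ice), followed by PMSF. Signal in matched reactions lacking membrane potential will be subtracted, as external folded DHFR can resist digestion.

**Decision rule.** Efficiency will be reported as (M/I) × (p/m), where M is protected mature signal, I is total precursor signal added, and p and m are the methionine counts of the precursor and mature forms. Selection will rest on M per starting volume of translation, which also captures precipitation losses. Denaturation will be adopted only if it raises that value. Poor loading will prompt an aggregation check, in which precursor diluted without mitochondria is centrifuged at 30,000g for 15 minutes.

**Release rates.** Both strains will receive the same preparation. Hsp70-bound mature signal will be divided by total protected mature signal at each time and fitted to a decay curve.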